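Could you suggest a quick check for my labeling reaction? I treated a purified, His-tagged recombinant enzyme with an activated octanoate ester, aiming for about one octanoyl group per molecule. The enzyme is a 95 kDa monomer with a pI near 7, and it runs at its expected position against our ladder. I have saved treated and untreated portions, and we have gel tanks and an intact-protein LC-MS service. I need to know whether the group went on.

Calling the reaction a failure because a gel band stayed put would be a mistake. A single octanoyl group can visibly move a small acidic protein that binds SDS poorly: His-tagged E. coli GcvH runs faster on 12% SDS-PAGE once octanoylated. Your enzyme, however, is large, near neutral and migrates normally, so the usual mass argument applies. A gain of roughly 0.1% is too small to resolve. Desalt both portions, submit them for intact mass, and compare the deconvoluted spectra for additions in steps of 126 Da.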